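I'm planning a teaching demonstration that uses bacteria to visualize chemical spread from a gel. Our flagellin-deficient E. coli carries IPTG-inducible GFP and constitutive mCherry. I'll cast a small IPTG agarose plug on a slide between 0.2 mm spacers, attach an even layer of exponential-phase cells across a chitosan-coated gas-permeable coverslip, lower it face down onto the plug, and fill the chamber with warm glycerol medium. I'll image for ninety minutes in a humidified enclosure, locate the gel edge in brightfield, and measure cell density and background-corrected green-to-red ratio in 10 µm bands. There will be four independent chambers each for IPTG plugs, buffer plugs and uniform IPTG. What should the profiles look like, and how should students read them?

You should see green rise first over and near the plug, after roughly twenty to forty minutes for expression and maturation, and then appear farther out. Buffer chambers should stay near baseline, and uniform IPTG should give a spatially even rise. Cell density should remain roughly flat, since attached cells without flagella cannot swim toward the gel.

Oxygen shortage is unlikely to distort much because the cells sit on a gas-permeable surface. Glycerol avoids glucose repression, and any serious harm from chitosan would show as weak induction in the uniform control. The red signal helps correct for differences in cell coverage.

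The main risk is that the gradient will be much wider than your view. IPTG should diffuse at roughly 600 square micrometres per second, spreading about a millimetre in fifteen minutes and two to three millimetres in ninety. It will have crossed a typical microscope field before much GFP becomes visible. If your 10 µm bands cover only a few hundred micrometres beside the edge, they could brighten almost together and resemble uniform IPTG even though diffusion is working perfectly. I am confident of that scale, but less sure where the response will fade, since that depends on plug size, loading and the cells' induction threshold.

Keep the chambers and controls, but tile images from over the plug to about eight millimetres beyond its edge, pooling your bands into roughly 200 µm bins. Expect a high region near the plug, possibly flat where induction saturates, falling smoothly toward baseline over millimetres and broadening with time. Have students compare each curve with the buffer and uniform controls at the same time point, treating each chamber as one replicate. They should read the ratio as a delayed, cumulative record of IPTG exposure, so a plateau need not mean equal concentrations, and the fading edge marks where induction becomes undetectable, with some IPTG already beyond it.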